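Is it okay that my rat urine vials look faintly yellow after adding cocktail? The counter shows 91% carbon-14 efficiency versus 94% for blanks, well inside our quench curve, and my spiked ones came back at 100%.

Yes, that's fine. Urine pigments absorb a little of the scintillation light, so a drop from 94% to 91% efficiency is ordinary mild quench. You're well inside your curve, and the 100% spike recovery shows that the correction works in your samples.

Carry on with the same urine and cocktail volumes, and report the quench-corrected DPM. There's no need to bleach or recount anything. If a much darker sample later falls outside the curve, just use half as much urine in the same amount of cocktail and allow for the smaller aliquot.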